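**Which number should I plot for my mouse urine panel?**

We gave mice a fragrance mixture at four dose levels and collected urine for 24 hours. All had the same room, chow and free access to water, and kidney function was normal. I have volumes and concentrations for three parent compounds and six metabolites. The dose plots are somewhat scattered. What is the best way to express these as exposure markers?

**Best answer:** Most people multiply by volume to cancel dilution, but that can worsen most of a mixed panel. Your housing and daylong collections probably removed much of the dilution already, and recovered volume carries its own error. Even polar metabolites may gain just a few hundredths in R², or lose.

Evidence is thin and comes from rats, so check your mice. For each analyte, fit concentration and concentration × volume against dose in the same animals. Bootstrap mice within dose groups, and plot concentration unless the R² gain is convincing.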